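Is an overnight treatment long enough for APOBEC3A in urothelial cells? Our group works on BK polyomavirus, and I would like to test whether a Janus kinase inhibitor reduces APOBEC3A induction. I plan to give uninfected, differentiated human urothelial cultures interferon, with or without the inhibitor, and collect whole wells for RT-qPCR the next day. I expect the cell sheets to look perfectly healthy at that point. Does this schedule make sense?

Yes, it does. The long wait that you may have heard about applies when BK infection supplies the stimulus. In infected ureter organ cultures, there is hardly any APOBEC3 staining on day 14, even with viral protein throughout much of the urothelium. By day 21 it is widespread, largely in antigen-negative cells next to infected cells that are being pushed out. For that experiment, you would fix at around three weeks and score those neighbours along with the infected cells.

Your cultures are uninfected, and you are adding the interferon yourself. Interferon signals through Janus kinases and induces APOBEC3A without any virus. You therefore have no stage of infection to wait for and no foci to search around, and healthy-looking cells are no reason to delay.

Treat it as an ordinary cytokine stimulation. Set up vehicle, interferon alone, inhibitor alone and the combination, adding the inhibitor shortly before the interferon. Use primers that distinguish APOBEC3A from APOBEC3B, and normalise to stable reference genes. Collect the wells the next day as you planned.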